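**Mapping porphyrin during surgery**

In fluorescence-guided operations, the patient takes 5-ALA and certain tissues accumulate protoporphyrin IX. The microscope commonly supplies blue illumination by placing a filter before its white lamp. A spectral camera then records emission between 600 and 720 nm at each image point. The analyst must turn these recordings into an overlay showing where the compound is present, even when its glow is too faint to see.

Always let the fitted background tilt either way under such illumination. Although autofluorescence decreases with wavelength, reflected filter leakage increases and can be stronger. A downward-only baseline leaves this light unexplained, enlarging errors and probably understating weak PpIX.

Use least squares with nonnegative PpIX and photoproduct spectra, a free constant and a free linear slope. From each pixel's fit covariance, calculate the 99.99% confidence half-width h of the PpIX amplitude a. Set opacity to 1 − h/a where a exceeds h, and zero elsewhere. The line is a practical approximation, so verify it on PpIX-free samples.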